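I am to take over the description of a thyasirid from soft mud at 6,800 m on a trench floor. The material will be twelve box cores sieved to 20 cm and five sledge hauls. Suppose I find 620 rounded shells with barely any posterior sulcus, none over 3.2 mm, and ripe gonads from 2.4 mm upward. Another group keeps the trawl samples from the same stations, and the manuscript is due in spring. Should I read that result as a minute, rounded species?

I could conclude that the species is common there and can mature at 2.4 mm, and the cores would give me a minimum density. I couldn't conclude that it stops at 3.2 mm. Bivalves can grow on after ripening, and in these animals cores and sledges can miss the large individuals altogether, as is known from "Axinulus" roseus. All 620 shells could reflect the same omission.

Shape worries me as much as length. Small shells can be rounder, with less developed lunule, sulcus and commarginal undulations. I might choose the wrong genus, or rename something already described from its large form.

So my first and most important job is to ask the other group for any hauls that bit deeply and came up loaded with mud. The case for trawls doing better is thin, but it only costs me sorting time to see. I'll line up the biggest shells by gear, including those put aside as neighbouring species. If any exceed mine, I'll try the prodissoconch or DNA to test whether they belong.

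Next I'll measure a size series to 0.1 mm and give small and large shells their own paragraphs. The methods will state each gear and the 20 cm sieving limit, and ripe size will be reported apart from the maximum.

If there is no suitable haul and my genus choice hinges on final size, I can try having the lower part of the next few cores sieved separately. Big animals there would argue for always going deeper. A blank wouldn't settle it, since deep burrowing is only one possible explanation, alongside rarity and patchiness.

I'll use "minute" if deep, large-volume samples from several stations give many shells with the same ceiling, and I'll rewrite the diagnosis if they give larger ones of this species. Without such samples, I'll request no ship time and submit in spring with: "Shell to 3.2 mm in the material examined; full-grown size and form remain unconfirmed."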